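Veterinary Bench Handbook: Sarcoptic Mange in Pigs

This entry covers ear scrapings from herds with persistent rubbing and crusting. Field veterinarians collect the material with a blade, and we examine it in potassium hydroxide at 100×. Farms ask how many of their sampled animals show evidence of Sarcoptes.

The natural first move is to search for whole mites and eggs, but cutting and hatching may leave only pieces.

1. Study reference images, because pieces resemble debris.
2. Log detached legs, mouthparts and body sections as mite fragments, so they get counted.
3. Log split shells, halves and slivers as eggshell fragments, since these also indicate infestation.
4. Have a colleague confirm slivers, because artefacts look similar.
5. Report the proportion positive with and without fragments. This practice is borrowed from human scabies, so its benefit in pigs needs checking locally.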